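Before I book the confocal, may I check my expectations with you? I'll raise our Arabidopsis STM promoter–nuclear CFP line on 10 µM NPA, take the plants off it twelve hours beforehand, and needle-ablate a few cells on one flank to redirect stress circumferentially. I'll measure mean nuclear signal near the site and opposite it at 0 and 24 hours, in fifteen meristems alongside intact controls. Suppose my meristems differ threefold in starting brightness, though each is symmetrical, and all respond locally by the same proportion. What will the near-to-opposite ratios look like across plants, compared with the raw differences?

The ratios should cluster around one common value, while the raw differences will vary about threefold, tracking starting brightness.

Each meristem begins symmetrical, so its ratio starts at 1 and its difference at zero. Say the local signal rises by 40%, just for illustration. A dim plant reads 140 against 100, and a bright one reads 420 against 300. The differences are 40 and 120, but both ratios are 1.4, because each plant's brightness divides out.

Might recovery from NPA shift STM expression over that day? A meristem-wide change would scale both flanks and cancel too. Emerging primordia could add some local scatter, but they have no reason to favour the flank you happen to choose, and your intact controls are recovering on the same schedule. Their ratios should stay near 1.

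So go ahead and book it, and compare the change in near-to-opposite ratio between ablated and intact plants. Your fifteen ratios should agree apart from measurement noise, with no trend against initial brightness.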